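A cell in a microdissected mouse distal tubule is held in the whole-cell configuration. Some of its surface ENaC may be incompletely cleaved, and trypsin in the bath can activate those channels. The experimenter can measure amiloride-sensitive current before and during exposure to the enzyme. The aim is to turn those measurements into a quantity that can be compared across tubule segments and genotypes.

Most people would first wait for the current to settle and divide it by the baseline. To see why this fails, write the amiloride-sensitive current as

ΔI(t) = B × [1 + u(t) + a(t)].

Here B is the baseline, u is the fractional spontaneous run-up, and a is the additional contribution from trypsin. Dividing by B removes differences in starting current but leaves u mixed with a.

In the late connecting tubule and early collecting duct, u grows slowly and can rival a weak trypsin response. Meanwhile, a usually peaks within 3–5 minutes and then shrinks, probably through channel degradation. Waiting therefore adds artifact and loses signal.

It follows that we should read near the peak and estimate u independently. Untreated cells have a = 0, so their ratio is 1 + u. Subtracting their mean ratio leaves an estimate of a, provided that all cells are read at the same time. This dictates the procedure:

1. Protect B from stray enzyme by including 2 µg/ml soybean trypsin inhibitor in every trypsin-free bath.
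2. Sample ΔI throughout with two-minute cycles of complete washout and reapplication of 4 µM amiloride. Subtract the blocked current from the current just before reapplication.
3. Record two baseline cycles, and define B as the second, ΔI(−1).
4. Introduce 20 µg/ml trypsin into both solutions at zero. Read at +3 minutes, and keep cycling past five.
5. Repeat with a mock exchange in separate cells for every segment and genotype.
6. Form R = ΔI(+3)/ΔI(−1). For each treated cell, the estimate is a = R − mean R(matching mock).
7. Overlay treated and mock time courses to check that activation is rapid and distinct from drift.

Keep segments separate, and report absolute currents, because a small B makes R noisy. The quantity a describes activatable current and is not the fraction of incompletely cleaved channels. The schedule comes from one laboratory and has not been tested against plateau readings, so locate the peak in pilots and make any shift for all groups beforehand.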